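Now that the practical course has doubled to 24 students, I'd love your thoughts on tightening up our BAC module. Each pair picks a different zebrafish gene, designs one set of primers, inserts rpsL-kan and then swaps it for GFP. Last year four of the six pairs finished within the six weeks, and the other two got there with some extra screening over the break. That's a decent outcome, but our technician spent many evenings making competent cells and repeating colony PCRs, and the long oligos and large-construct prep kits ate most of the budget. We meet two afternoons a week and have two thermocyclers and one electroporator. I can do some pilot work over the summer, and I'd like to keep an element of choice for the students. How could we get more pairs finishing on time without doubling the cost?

I'd switch to a single recombineering step, inserting a GFP cassette that carries its own kanamycin marker. Counterselection is usually where the false positives and repeat PCRs come from, and a reporter rarely needs to be scarless. FRT sites let you remove the marker later.

Keep the choice by offering four genes that you pilot over the summer, with three pairs on each. Students still design primers, then compare theirs with your tested stock, so you buy just four sets of long oligos. Desalted 70-mers with 50 bases of homology usually suffice. Use a template with an R6K origin to avoid plasmid background.

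Have your technician freeze batches of induced, electrocompetent cells for each BAC in 10% glycerol at −80°C, and test an aliquot beforehand. Twelve electroporations then fit within an hour. Checking both junctions on four colonies per pair makes 96 reactions, leaving the second cycler for controls. Replace the kits with alkaline lysis and isopropanol precipitation, which is fine for PCR and digests.

Allow a week each for design, cassette PCR, electroporation, screening and verification, leaving week six for repeats. Bank a correct clone for each gene so that anyone who stalls can rejoin.

If counterselection is itself a teaching goal, make the four rpsL-kan intermediates yourself, confirm streptomycin sensitivity, and have students do only the swap. If one won't give stable clones despite working controls, try reversing the cassette, since its orientation can affect whether the BAC propagates intact.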